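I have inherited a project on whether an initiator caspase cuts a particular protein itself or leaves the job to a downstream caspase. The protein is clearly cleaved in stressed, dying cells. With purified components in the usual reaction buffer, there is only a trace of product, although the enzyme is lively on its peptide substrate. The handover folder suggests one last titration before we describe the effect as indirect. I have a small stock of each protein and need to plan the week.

What would that titration tell me? Every tube would sit near pH 7.4, yet dying cells can acidify. The peptide shows only that the enzyme is active. Caspase-8 is the warning here: it cuts gasdermin E feebly in ordinary buffer, does markedly better at pH 6.5, and seems to bypass caspase-3 in acidified cells. That evidence is slim and may not extend to my pair, but twelve reactions will let me check. So pH goes first.

I will mix 25 mM MES, 25 mM HEPES, 100 mM NaCl, 0.1% CHAPS, 10% sucrose and 10 mM fresh DTT, then adjust aliquots to pH 7.4, 7.0 and 6.5 at 37 °C. I must confirm that my protein stocks do not shift those values.

Six tubes cover 2 µM substrate with and without 100 nM enzyme at each pH, sampled at 0, 30 and 120 minutes. The blanks will expose contaminating proteases. Two more, at pH 6.5, get a caspase inhibitor or a cleavage-site mutant, and neither should yield the fragment. The last four test specificity, with my enzyme on a known substrate and an established protease on my protein at both extremes.

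From one gel I will read the fraction cleaved, f. If substrate is well below Km, I can estimate kcat/Km as −ln(1 − f)/(E × t), using active enzyme concentration E and time t. Only if everything stays faint will I try extra enzyme or dimer-stabilizing salts.

Next I need the intracellular pH under our stimulus, so that I can match it. I will deplete each candidate separately, since enzymes can share a site, as caspase-3 and caspase-8 share Asp270 of gasdermin E. I can oppose acidification with about 5 mM ammonium chloride or impose it during stimulation with about 20 mM lactic acid, which hydrochloric acid should mimic and sodium lactate should not. Acid may also boost upstream activation, so only the purified reaction isolates cleavage. Whatever I conclude, I will give the pH beside it.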